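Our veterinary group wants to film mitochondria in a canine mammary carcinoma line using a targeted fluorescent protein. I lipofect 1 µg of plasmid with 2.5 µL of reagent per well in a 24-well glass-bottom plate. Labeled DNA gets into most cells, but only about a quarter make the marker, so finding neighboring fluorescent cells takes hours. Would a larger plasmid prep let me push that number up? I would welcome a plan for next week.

You may need far less plasmid than you use now. Widespread entry with sparse expression suggests a block after uptake. One candidate is innate DNA sensing, which extra plasmid would aggravate. Human PC-3 cells can do better on roughly a tenth of a standard dose, though whether your dog line will is something you must test.

On Monday, seed enough wells for triplicates of 1, 0.5, 0.25, 0.1 and 0.05 µg, plus reagent-only controls and a matching plate for RNA.

On Tuesday, prepare every mixture with your usual 2.5 µL of reagent. Let total DNA fall, because padding it with carrier could keep the sensors engaged.

On Wednesday and Thursday, count live cells and the fraction that fluoresce. Check that individual mitochondria are bright enough to film, since brightness may favor a different dose. Measure interferon transcripts with canine-specific primers; induction above the reagent-only control would show that the cells react to the plasmid.

On Friday, choose the least DNA that gives peak coverage and usable images. If no dose is good enough, try keeping serum present during transfection, then electroporation.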